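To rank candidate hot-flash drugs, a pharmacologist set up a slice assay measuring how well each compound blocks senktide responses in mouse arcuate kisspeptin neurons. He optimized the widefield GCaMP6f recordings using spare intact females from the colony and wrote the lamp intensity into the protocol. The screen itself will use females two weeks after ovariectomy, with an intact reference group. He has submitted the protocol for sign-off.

Approval should wait until he has tested senktide alone, at full dose, in ovariectomized as well as intact slices. Ovariectomy can multiply resting brightness several times, even in mostly quiet cells with the same reporter. His lamp setting could therefore truncate uninhibited responses, making a partial blocker appear inactive. He should lower the light until the brightest peaks fit comfortably within the camera's range. Should intact signals then disappear into noise, he can match the groups' baselines using different, documented illumination powers at constant gain and exposure.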